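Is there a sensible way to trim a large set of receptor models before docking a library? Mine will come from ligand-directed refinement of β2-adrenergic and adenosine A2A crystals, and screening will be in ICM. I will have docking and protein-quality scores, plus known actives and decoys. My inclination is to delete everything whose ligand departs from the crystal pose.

**Best answer:** Hold off on deleting. With these receptors and this workflow, some departing models outscreen the starting crystal, and some matching ones fall behind it.

For each receptor, sum the two normalized scores and save the best 25. List each model's ionic, aromatic, hydrophobic and hydrogen-bond contacts per residue. Cluster on 1 − (contacts in both / contacts in either), cutting around 0.6. Screen the crystal and each cluster's top model, singletons too, taking the best of three dockings per compound.

Then audit your deletion rule using a few models it accepts and as many representatives it rejects. Choose each side's best on half the actives and decoys. Compare them with the crystal on the unused half, and bootstrap the differences.

**Follow-up:** Does anybody actually know why a wrong-looking model would do better?

**Reply:** The cause isn't settled. Refinement changes which chemical families a pocket prefers, so success probably reflects which families dominate your actives. Some winners could also be flukes of the compound set. Either way, let the unused half decide. Use the crystal if it comes first, and otherwise keep your rule unless a rejected model wins beyond noise. If one does, switch to the cluster representatives.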